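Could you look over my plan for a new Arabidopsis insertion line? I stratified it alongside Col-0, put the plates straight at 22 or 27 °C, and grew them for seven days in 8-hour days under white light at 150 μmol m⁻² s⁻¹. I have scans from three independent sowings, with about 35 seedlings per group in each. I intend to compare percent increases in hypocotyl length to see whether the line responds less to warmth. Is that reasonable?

Hypocotyl lengths reflect warmth acting together with light intensity, growth schedule and day length. In long days or continuous light, bright white light lets the photoreceptor CRY1 mask the response of seedlings warmed from germination, so those assays need dimming or cool pre-growth. Your seedlings had 8-hour days, in which wild type can roughly triple its length even at your intensity.

Go ahead as planned. Calculate 100 × (warm mean − cool mean)/cool mean for each genotype and sowing, divide the line's increase by Col-0's, and report absolute lengths alongside.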